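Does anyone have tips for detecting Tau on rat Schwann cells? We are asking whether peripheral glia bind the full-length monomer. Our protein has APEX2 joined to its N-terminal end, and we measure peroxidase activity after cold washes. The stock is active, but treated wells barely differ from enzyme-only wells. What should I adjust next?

Most people would add more protein, but that may not help. N-terminal APEX2 can stop Tau from binding despite intact heparin-binding repeats, probably by covering a nearby binding region. Move the enzyme to the C-terminus.

Schwann cells may differ, so compare both orientations with free enzyme at matched doses around 200 nM, using a convenient line first and then your glia. Correct for specific activity, subtract the free enzyme signal, and keep the fusion whose curve rises. Should neither rise, test untagged Tau before calling the cells negative.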